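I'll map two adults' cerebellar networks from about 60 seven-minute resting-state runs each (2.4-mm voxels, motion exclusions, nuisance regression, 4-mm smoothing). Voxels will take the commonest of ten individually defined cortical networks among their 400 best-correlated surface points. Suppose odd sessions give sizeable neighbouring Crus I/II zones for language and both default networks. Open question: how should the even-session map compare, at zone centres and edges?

Each voxel's label is a winner-take-all vote among its 400 best-correlated cortical points. Where one network wins comfortably, sampling noise can replace many of those points without changing the label. Near a boundary, voxel size and 4-mm smoothing mix neighbouring signals, so the vote is close and can flip. Cerebellar signal is relatively weak, but each half contains about 30 runs, or roughly 210 minutes before motion exclusions, which is ample for stable individual maps.

The even sessions should therefore reproduce the language zone and both default-network zones in the same places and order within each person's Crus I/II. The two default networks have correlated time courses, which narrows the vote between them, but with this much data that should mainly affect their shared border and is unlikely to swap sizeable zones. Expect the centres to keep their labels almost throughout, while edges move by roughly a voxel or two and tiny islands come and go. Each person's two maps should resemble each other more closely than either resembles the other person's.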